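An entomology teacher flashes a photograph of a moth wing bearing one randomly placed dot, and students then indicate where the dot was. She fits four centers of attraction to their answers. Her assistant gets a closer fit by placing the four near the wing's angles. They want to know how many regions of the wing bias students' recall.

Does the closer fit establish four regions?

No. Both fits assume four, so both may miss or merge regions.

What should they collect instead?

They should start about 500 random dots and relay each answer to a new student for about 20 rounds, until the distribution settles. This amplifies shared biases. Gaussian smoothing at about 0.04 of image size then estimates the whole density, probably graded near edges and vertices.

Is the resulting count fixed?

No. Shorter viewing or broader smoothing can reduce it, so they should report both settings.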